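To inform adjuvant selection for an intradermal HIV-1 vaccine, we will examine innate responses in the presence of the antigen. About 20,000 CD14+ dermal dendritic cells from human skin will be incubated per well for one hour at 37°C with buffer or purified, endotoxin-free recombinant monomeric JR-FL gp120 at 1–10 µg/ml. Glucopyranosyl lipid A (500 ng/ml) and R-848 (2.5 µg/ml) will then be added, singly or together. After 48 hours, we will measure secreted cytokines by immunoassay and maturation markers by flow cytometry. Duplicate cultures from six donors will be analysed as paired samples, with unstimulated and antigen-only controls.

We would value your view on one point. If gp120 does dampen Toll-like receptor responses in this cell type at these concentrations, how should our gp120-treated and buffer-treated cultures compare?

I start from the fact that this kind of pretreatment assay is usually run on monocyte-derived dendritic cells, and relies on cells that respond to the agonists and have room to move in either direction. CD14+ dermal cells respond through TLR4 and TLR8, so both agonists should give a cytokine signal that can be reduced. They can also bind gp120 through CD4 and C-type lectins, and the protein is present before and during stimulation.

One difference is that skin cells become partly activated during isolation. Could that conceal suppression? Their baseline would have to approach the stimulated level. That is possible for a marker such as HLA-DR or CD86, but unlikely for secreted TNF or IL-6, and the unstimulated wells will show it. IL-12p70 may be too low to be informative with single agonists, but the other cytokines do not depend on it.

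I also wonder whether the gp120 stock could be inactive. It would have to lose most of its activity to erase an effect across a tenfold dose range. Purified monomeric JR-FL gp120 is a fairly robust reagent, and nothing described suggests damage. A CD4-binding check would be useful for interpreting an unexpected null result, but I have no reason to predict one. The endotoxin-free preparation also removes the main worry that pretreatment itself would stimulate or tolerise the cells.

If gp120 dampens these responses as supposed, I expect the gp120-treated cultures to secrete less of the agonist-induced inflammatory cytokines than the same donor's buffer-treated cultures, probably with a larger reduction at higher doses. Maturation markers should rise less wherever the agonists induce them, although IL-10 need not fall with the other readouts. Antigen-only wells should resemble unstimulated wells. The paired design is suitable for showing this as it stands.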